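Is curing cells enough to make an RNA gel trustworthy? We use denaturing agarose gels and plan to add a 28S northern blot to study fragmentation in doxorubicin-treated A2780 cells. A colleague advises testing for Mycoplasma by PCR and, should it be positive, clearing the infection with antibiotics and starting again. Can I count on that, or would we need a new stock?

Yes, you can, provided the cured cells retest negative. In doxorubicin-treated A2780, Mycoplasma produces a few sharp rRNA bands. Either curing the culture or switching to never-infected cells removes those bands and leaves the drug's diffuse smear. Your blot cannot replace the test, since identifying a fragment as host 28S doesn't reveal why it formed.

Run the PCR, with positive and negative controls, on the culture supplying your RNA. If it is negative, interpret your gel. If it is positive, cure, confirm a negative retest, and repeat the treatment before blotting.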